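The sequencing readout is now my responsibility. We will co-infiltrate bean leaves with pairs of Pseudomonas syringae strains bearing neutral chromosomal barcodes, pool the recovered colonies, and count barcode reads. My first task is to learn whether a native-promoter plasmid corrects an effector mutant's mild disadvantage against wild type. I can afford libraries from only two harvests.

Ordinarily I'd pick days 2 and 4, but both precede detectable rescue. In bean, plasmids rescue these mild mutants later than the defect appears, and counting reads won't change that. Much or all of the recovery comes by two weeks.

I'll run a parallel empty-vector competition, since defects can fade by themselves, and divide each mutant-to-wild-type read ratio by its inoculum ratio. My libraries will come from day 4, to show the defect, and day 14, where I'll require the complemented index to significantly exceed the control's.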